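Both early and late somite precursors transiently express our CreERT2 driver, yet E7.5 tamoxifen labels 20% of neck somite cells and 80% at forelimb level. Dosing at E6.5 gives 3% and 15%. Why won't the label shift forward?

Most likely, the neck precursors express CreERT2 too weakly or briefly to recombine well. Tamoxifen acts for a day or more, so early doses still favor later precursors if they make more Cre. Earlier dosing cut both values while barely changing their ratio, suggesting that you're catching the same expression window with less drug remaining.

1. Check Cre RNA and protein from E7.5 to E8.5, staining stages together and imaging identically. Weak or late expression in the first somite precursors would implicate the driver, which can lag behind the endogenous gene.
2. If expression is comparable, slow drug activation may be missing a short window. Try 4-hydroxytamoxifen at about 25 mg/kg at E7.25, E7.5 or E7.75, using short matings to tighten staging.
3. If neck labeling stays low, dose progressively later and identify the early cohort by which somites lose label first. To label it selectively, use a driver that forelimb precursors lack. A sensitive reporter such as Ai14 raises coverage in both.

Compare neck-to-forelimb ratios within embryos, since that separates a true shift from higher overall efficiency.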